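An archive of virophages, small viruses that depend on giant viruses, must yield infectious material on demand. Freezing the free particles seems natural, but some reportedly lose infectivity that way, by an unknown mechanism. The general point is that a standard temperature treatment can leave a full tube without the activity wanted from it.

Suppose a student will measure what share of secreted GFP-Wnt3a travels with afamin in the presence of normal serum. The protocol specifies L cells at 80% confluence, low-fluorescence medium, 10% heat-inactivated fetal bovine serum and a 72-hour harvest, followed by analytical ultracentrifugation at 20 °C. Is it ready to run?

The protocol lets treated material represent the native kind, although its least tolerant components may no longer work. Serum is the archive here, and binding Wnt is the activity wanted. The measured share will be too low.

One revision is needed. Serum heated to 56 °C forms less Wnt3a–afamin complex, probably because afamin is damaged, so the 7 S peak shrinks and large assemblies dominate. Condition the medium with unheated serum, keeping a heated portion of that lot for comparison. Integrate the peaks, since heights mislead. Even unheated serum should give only about a third at 7 S and half in large assemblies. Count these as genuine Wnt3a, because they appear to retain activity and can be dissociated by Wnt-binding proteins.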